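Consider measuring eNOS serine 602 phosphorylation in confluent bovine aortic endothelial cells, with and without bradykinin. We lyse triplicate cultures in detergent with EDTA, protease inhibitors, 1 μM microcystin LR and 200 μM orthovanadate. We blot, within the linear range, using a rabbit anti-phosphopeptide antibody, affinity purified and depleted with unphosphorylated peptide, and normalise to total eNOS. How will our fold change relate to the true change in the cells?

We first need the phosphorylation present at lysis to survive unchanged until the gel. Could enzymes in the lysate erase or inflate the difference? Orthovanadate mainly inhibits tyrosine phosphatases, so alone it would protect a serine poorly. However, 1 μM microcystin is roughly a thousand times what is needed to inhibit PP1 and PP2A, and EDTA removes the metal ions required by calcineurin and PP2C. By binding magnesium, it also stops kinases from adding more phosphate. We therefore expect little drift in either group.

We then need signal proportional to the amount of phosphorylated protein. Depletion with unphosphorylated peptide removes the antibodies that would bind regardless of phosphorylation and pull our ratio towards one. Working in the linear range preserves proportionality, and dividing by total eNOS corrects for loading and expression.

Our fold change should therefore match the true fold change in the fraction of eNOS phosphorylated at serine 602, averaged over the cells at the moment of lysis, within the scatter of our triplicates.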